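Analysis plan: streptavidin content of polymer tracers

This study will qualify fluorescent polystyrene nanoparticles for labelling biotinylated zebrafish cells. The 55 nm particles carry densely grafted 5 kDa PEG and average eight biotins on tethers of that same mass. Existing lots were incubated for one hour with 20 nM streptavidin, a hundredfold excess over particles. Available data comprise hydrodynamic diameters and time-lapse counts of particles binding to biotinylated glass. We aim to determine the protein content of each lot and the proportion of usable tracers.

Loading will be determined from binding activity. Neither reagent excess nor diameter establishes it, because a sparse ligand is largely submerged in a brush as long as its tether. Association can slow from about 10⁷ M⁻¹s⁻¹ to 10²–10³ M⁻¹s⁻¹, leaving normal-sized particles without protein.

1. We will first make reference particles with the same biotin count and 5 kDa tethers in a 3 kDa background. Exposing the ligand is the most consequential step, since an underloaded reference would flatter every lot.

2. Incubations will be planned with f = 1 − exp(−kCt), where f is occupancy, k the association constant in the brush, C the protein concentration and t the time. This predicts only about 1–7% occupancy for existing lots.

3. Both coatings will be loaded at 20, 200 and 2,000 nM by slow addition of particles to stirred protein.

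4. Samples will be washed and brought to equal particle concentration. Initial capture rates will be corrected by subtracting rates on blocked glass.

5. The reference must plateau with protein concentration, or the series will be extended. Its rate must also lie well below the transport limit, or we will reduce the biotin density on the glass.

6. Mean loading will be calculated as m = N × (sample rate/reference rate). The saturated loading N is at most eight, so using eight gives an upper estimate. The Poisson empty fraction is exp(−m). For illustration, a ratio of 0.05 would mean m = 0.4 and about two-thirds empty.

7. For ratios below one-eighth, we will check the recordings for particles that visit the glass without attaching. Longer incubations will distinguish slow binding from permanently inaccessible sites.

Loadings will be reported as inferred, assuming capture is linear in protein count. The planning constants rest on limited evidence from gold, so our own titration will take precedence. Poorly loaded lots will be remade with the shorter background.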